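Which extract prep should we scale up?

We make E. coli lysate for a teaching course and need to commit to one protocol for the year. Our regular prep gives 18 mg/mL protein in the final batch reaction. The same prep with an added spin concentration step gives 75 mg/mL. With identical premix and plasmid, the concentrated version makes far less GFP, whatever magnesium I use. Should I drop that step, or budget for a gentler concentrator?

Concluding that the concentrator damaged your lysate would be premature. Stronger lysate needs more nucleoside triphosphates, so identical premix makes the comparison unfair. Try both preps with single, double and triple NTPs (single being ATP and GTP at 1 mM each, CTP and UTP at 0.67 mM each), then rebalance magnesium. Expect the extra to hurt the regular prep while recovering much of the concentrated one's loss. Optima may vary between preps, so repeat before choosing. Recovery seldom goes much past ordinary yield, so for teaching, the regular prep probably suffices.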